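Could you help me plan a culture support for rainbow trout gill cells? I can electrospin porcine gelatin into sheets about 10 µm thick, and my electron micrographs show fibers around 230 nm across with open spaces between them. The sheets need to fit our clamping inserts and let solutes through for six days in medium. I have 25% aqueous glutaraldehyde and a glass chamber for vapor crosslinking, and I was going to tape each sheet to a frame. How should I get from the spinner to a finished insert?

Spin the gelatin onto a much thicker mat of polyvinylpyrrolidone (PVP) fibers and crosslink the two together. Your chamber will be very humid, so bare gelatin can swell and fuse even on a frame. PVP appears to take up that moisture. It collapses into a film while the gelatin stays fibrous, then supports mounting and dissolves away.

1. Spin about 175 µm of PVP. Start with 10% w/v PVP (1.3 MDa) in ethanol at 5 mL/h and 10 kV, near 30 °C and 20% relative humidity.
2. Spin your gelatin directly on top, calibrating thickness against dispensed volume. Store the stack in a desiccator.
3. In a fume hood, enclose the stack over 25% glutaraldehyde for 90 minutes at room temperature. Weakening the solution to protect the pores would leave fibers that dissolve within about a day.
4. Image both faces of a spare piece, and compare about 100 gelatin fiber diameters before and after treatment. Expect distinct, unthickened fibers above and a film below. That film is normal.
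5. Clamp the dry stack into the insert with gelatin on the seeding side. The backing is brittle, so avoid sharp bends. Any ethanol disinfection must wait until after clamping, because ethanol dissolves PVP.
6. Immerse the insert to remove the PVP, quench in 2 M glycine for four hours, wash twice in buffered saline, and equilibrate in your gill cell medium.

The evidence is limited and the size of the benefit is unknown, so include a gelatin-only sheet in your first run, keeping chamber volume and mat area constant. Soak spare inserts for six days and adopt the shortest exposure that survives. If the backed gelatin fuses, a drier or thicker backing is a sensible but untested adjustment.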